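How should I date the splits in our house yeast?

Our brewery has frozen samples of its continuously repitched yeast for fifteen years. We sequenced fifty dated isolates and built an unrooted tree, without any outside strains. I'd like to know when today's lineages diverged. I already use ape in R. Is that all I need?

I'd add BactDating. In ape, you would root with rtt and then apply node.dating. However, rtt's regression overlooks the history your isolates share and fairly often misplaces the root, even when the clock is steady and R² looks excellent. Branch durations then get distorted to accommodate it. TreeTime's regression rooting has the same weakness.

Scale your branches to substitution counts and call `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`, which infers the root along with the dates. You could also use treedater or LSD with root search enabled. Then check the fit in DiagnoDating.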